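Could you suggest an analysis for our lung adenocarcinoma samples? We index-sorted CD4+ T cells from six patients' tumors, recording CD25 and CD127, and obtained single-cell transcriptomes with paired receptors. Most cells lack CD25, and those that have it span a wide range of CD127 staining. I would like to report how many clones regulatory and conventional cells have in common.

First, separate CD25+CD127+ cells from both CD25-negative cells and CD25+CD127-low Tregs. In breast tumors, they can resemble activated Tregs and share many Treg clones, so counting them as conventional can inflate overlap. That evidence is limited and needs verifying in lung. Within each tumor, compare FOXP3, CCR8, LAYN and CTLA4 across the three groups. High CD40LG, TCF7 and ANXA1 without that program would favor conventional identity. Then report each patient's clone sharing for all three pairs, plus clones common to all groups. Merge groups only to test sensitivity.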